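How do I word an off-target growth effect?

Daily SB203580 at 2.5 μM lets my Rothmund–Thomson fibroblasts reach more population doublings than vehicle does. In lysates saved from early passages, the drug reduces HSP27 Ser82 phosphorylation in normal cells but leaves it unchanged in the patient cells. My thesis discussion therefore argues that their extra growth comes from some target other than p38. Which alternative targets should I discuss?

That argument needs p38 to have stayed active, and you have not yet shown that it did. HSP27 is two steps from p38, and several kinases can act on Ser82. Patient cells of this type can retain the whole signal despite a working inhibitor, so your normal cells cannot vouch for the marker.

Thaw those early lysates and probe for total MK2, the kinase that p38 activates directly. With good resolution around 45–50 kDa, untreated cells should show a pair of bands. Disappearance of the slower, phosphorylated one under SB203580, with the faster one still present, confirms inhibition. A single band in vehicle settles nothing, while a surviving shift calls for a check of your stock and schedule.

If the shift is gone, write that the longer lifespan accompanied p38 inhibition and that HSP27 phosphorylation probably continued by another route. That would not prove p38 explains the growth effect, but it would remove your reason for excluding it. Show both blots, because support for this pattern is still slim and its mechanism is unresolved.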